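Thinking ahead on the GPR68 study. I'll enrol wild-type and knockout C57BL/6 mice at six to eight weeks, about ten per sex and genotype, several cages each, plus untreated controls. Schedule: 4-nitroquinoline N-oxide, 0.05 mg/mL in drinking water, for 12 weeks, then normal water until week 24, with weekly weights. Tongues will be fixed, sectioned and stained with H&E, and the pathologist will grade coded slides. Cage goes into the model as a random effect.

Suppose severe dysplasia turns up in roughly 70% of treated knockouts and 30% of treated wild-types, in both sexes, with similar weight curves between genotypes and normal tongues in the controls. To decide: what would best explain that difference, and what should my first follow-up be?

The carcinogen has to get from bottle to tongue, be reduced to its DNA-reactive form, and leave mutations that grow into a lesion your pathologist sees. Losses in the bottle, including light degradation, should affect both genotypes alike if they share a preparation and changing schedule.

Drinking is the first step where they could diverge, since the mice dose themselves. To move severe dysplasia from 30% to 70%, though, knockouts would probably need a substantial, sustained excess intake, roughly tens of percent or more. Several cages per group and agreement between the sexes make chance cage differences unlikely. An inherited difference in drinking would survive both checks, but there is little reason to expect a large one, and heavier exposure or marked water avoidance would tend to separate the weight curves. Weight is an imperfect proxy, so weigh the bottles, but I would not expect intake to explain this.

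Once in the tissue, 4NQO is activated or conjugated with glutathione, and its adducts are repaired or fixed as mutations. A knockout effect here would still be real susceptibility, although it would concern initiation more than progression. Finally, sectioning leaves most of the tongue unexamined and can miss focal lesions. With the same sampling levels and coded slides, that should lower detection in both groups without creating a 40-point gap.

The best explanation is that GPR68 loss increases susceptibility to 4NQO-induced dysplasia, meaning that the receptor normally protects. The normal controls show that its loss alone does not cause lesions by this age. Your first follow-up should be to locate Gpr68 expression in normal and dysplastic wild-type tongue by RNA in situ hybridisation, with Ki-67 and immune markers on adjacent sections from both genotypes. That uses your existing blocks and tells you whether to pursue an epithelial, stromal or immune conditional knockout.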